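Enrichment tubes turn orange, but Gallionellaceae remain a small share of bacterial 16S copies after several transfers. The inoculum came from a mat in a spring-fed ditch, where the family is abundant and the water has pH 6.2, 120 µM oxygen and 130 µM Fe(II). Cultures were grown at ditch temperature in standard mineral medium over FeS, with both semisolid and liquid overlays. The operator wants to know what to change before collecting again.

Rebuild the tube so that sinking cells land on an FeS-free shelf. Let 1–2 mL of medium with 0.5% agarose solidify in a 10 mL tube. Lean the tube about 45° and set 0.5–0.8 mL of autoclaved plug mixture (FeS suspension and medium 1:1, with 1.3% agarose) to one side, keeping part of the base clear. Cover with 4 mL of liquid medium adjusted to the ditch's Na, K, Mg, Ca, pH and alkalinity.

The likely fault is that neither earlier overlay put cells in ditch conditions. Growth bands in gel receive far too little oxygen and iron. In liquid, oxide-laden cells drop onto the FeS, where oxygen is close to zero.

Retain an air headspace, as a leaner gas would probably leave the bottom short of oxygen. Track oxygen and Fe(II) at the shelf for two weeks without inoculum, and try another plug size or liquid depth if they miss the ditch readings. Then restart from mat diluted 10^-4 to 10^-6.

This remedy has been tried in few habitats, so verify it by qPCR and compare the recovered lineages with the source.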